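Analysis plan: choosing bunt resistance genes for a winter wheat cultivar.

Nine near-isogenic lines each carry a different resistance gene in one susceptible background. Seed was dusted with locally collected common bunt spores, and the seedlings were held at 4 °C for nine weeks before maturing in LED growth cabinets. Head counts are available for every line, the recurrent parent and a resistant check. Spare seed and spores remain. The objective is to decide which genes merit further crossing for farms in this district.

Field incidence will be the deciding endpoint, and no gene will be rejected on cabinet counts. Long, constant cold followed by indoor growth can push lines that resist bunt in the field beyond the usual 10% cutoff. Applying that cutoff here could cost us several useful genes. A shared genetic background does not remove this environmental effect. Checks may not reveal it either, since the susceptible parent has little room to rise and very strong resistance holds in both settings.

1. Cabinet counts will provide a rough ranking. Lines above 10% will be recorded as unconfirmed.
2. All lines and both checks will be inoculated from the original spore batch, at 0.75 g per 100 g of seed.
3. We will sow outside in autumn, in soil at 5–10 °C, using at least two randomized blocks and about 140 plants per plot, in two seasons.
4. Incidence will be 100 × bunted heads / total heads, with partly bunted heads included. Passes will not be trusted from a season in which the recurrent parent scores below 50%.
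5. A gene will be declared overcome when field incidence repeatedly exceeds 10%, and retained when it stays at or below 10%.
6. Marginal or conflicting cases will return to the field, because a higher cabinet score cannot distinguish fungal virulence from the effect of growing conditions.
7. Genes failing only in cabinets will be retained, marked as possibly environment-sensitive and combined with other effective genes. A cabinet failure in a line that cannot overwinter will remain unresolved.

Evidence for the indoor bias is limited, and cold is its probable but unproven cause. We will therefore tabulate cabinet and field verdicts for each line. We will fit no common correction factor, because genes respond differently, and will not accept a high correlation as agreement. Conclusions will apply only to this inoculum, with extra caution for sites where seedlings face similarly prolonged cold.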